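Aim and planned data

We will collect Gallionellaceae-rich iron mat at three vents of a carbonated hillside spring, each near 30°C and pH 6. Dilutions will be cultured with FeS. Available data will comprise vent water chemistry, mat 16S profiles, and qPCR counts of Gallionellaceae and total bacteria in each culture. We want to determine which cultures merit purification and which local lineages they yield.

Design. Enrichments will use liquid medium above an FeS-free shelf. From this kind of mat, that arrangement gives a large Gallionellaceae majority at high dilution. The customary semisolid overlay gives less than a tenth, leaving a heavy burden of contaminants, and liquid above a flat plug is intermediate. The shelf's edge over a flat plug probably reflects oxygen reaching settled cells, although reduced contact with sulfide could account for it instead. Our measurements will not distinguish these explanations.

Preparation. Medium will reproduce each vent's Na, K, Mg, Ca, inorganic carbon and pH, with ammonium at 0.19 mM and phosphate at 0.29 mM. Each 10 mL screw-cap tube will receive a 1–2 mL base of medium with 0.5% agarose. A 1:1 mixture of FeS suspension and medium will be autoclaved with 1.3% agarose, and 0.5–0.8 mL will be set on one side at a tilt of about 45°. Tubes without exposed base will be remade, since that surface is the shelf. We will add 4.0 mL of agarose-free medium and retain an air headspace.

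Incubation. Tubes will receive 100 µL of 10^-4, 10^-5 or 10^-6 mat dilution and remain near vent temperature for 14 days.

Primary outcome. We will extract DNA from shelf precipitates and calculate the percentage share as 100 × Gallionellaceae 16S copies / total bacterial 16S copies. Dilutions will be reported separately. A minority share is expected at 10^-4 and will not count as failure of the design.

Selection and identification. The best tube from each vent will undergo three or four successive dilution series to 10^-7. A high share establishes neither purity nor recovery of the vent's most abundant lineage, which this procedure can miss. We will therefore test purity, compare each isolate's 16S gene with the mat profiles, and archive strains only once they are pure and identified.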